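Any step that keeps one portion of a sample and discards another can change what the sample is made of. Soil analysts rinse minerals to remove the salty liquid used to isolate them, and lose organic carbon down the drain. The minerals then appear to store less than they did.

Cell biologists measure migration by counting cells on the far side of a porous membrane. In long assays, some cross, let go and are thrown out with the plate, so the count favours cells that grip well.

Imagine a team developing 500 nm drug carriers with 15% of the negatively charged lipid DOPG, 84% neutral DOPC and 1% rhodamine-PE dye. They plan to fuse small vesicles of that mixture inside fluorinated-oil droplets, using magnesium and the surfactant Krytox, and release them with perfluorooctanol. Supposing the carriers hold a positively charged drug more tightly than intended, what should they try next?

The spent oil is this team's rinse water, and the lipids that remain are its firmly attached cells. In this process DOPC and dye survive only about a third as well as DOPG, probably because they move into the oil. The carriers end up near 35% DOPG, with a more negative surface that could explain the tight hold. Abandoning the 15% design would mean rejecting something never made.

A soil analyst can skip the rinse, but these vesicles must leave their oil, so the team should compensate beforehand. They should measure each lipid before and after a pilot by liquid chromatography and mass spectrometry with internal standards, divide the desired fractions by the relative retentions, and rescale. That points to about 5.5% starting DOPG. As the correction is unproven, they should try 4%, 6% and 9%, and verify the finished compositions before retesting the drug.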